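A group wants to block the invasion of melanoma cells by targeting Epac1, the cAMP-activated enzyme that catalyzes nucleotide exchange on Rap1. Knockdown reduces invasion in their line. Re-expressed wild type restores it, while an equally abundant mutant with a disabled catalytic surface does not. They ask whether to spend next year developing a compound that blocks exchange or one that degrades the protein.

Before choosing, test Epac1 disabled by other routes, especially a single substitution at a cAMP contact. The reason follows from how rescue arises.

Let C mean that catalysis works and B that conformation and partner binding are intact, each scored 1 or 0. If invasion needs both, rescue = C × B. If catalysis is dispensable, rescue = B.

Wild type rescues under either model. The catalytic mutant has C = 0, but its B is unknown because blots measure abundance. If B = 0, both models predict failure. A neighboring substitution may repeat that ambiguity.

The models disagree only when C = 0 and B = 1. A minimal change in another domain offers an independent chance of reaching that state, as does a fragment retaining the whole regulatory region. Express both at matched levels after knockdown, then measure Rap1 activation and invasion.

One verified inactive rescuer favors degradation, since blocking exchange could leave invasion intact. Check for residual activity, ideally confirming with the fragment in knockout cells. Uniform failure supports an inhibitor only provisionally, because B could be 0 every time.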